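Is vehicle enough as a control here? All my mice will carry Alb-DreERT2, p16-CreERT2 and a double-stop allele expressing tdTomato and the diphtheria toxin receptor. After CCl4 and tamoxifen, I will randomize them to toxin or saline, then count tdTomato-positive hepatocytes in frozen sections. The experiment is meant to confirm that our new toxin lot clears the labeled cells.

Your endpoint is a count of labeled cells, and saline is the right control for that. Extra genotypes matter when scarring is attributed to ablation, since Alb-Dre plus DTR mice develop very mild fibrosis after four weeks of CCl4, tamoxifen and toxin even without Cre. You are making no claim about scarring. Your saline mice show how many labeled hepatocytes would be present without toxin, which is exactly the baseline you need. Count blind, express labeled cells as a fraction of all hepatocytes in each mouse, and run the two arms as planned.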